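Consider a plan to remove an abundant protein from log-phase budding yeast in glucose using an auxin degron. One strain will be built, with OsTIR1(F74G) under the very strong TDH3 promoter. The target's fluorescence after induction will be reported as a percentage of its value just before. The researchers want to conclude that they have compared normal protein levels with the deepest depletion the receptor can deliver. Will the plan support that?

It will not. Let N be the background-subtracted signal without receptor, b the fraction surviving basal degradation, and f the fraction of that surviving induction. The starting signal is Nb and the final signal is Nbf. Their ratio gives only f, so it cannot show that the start was normal.

Nor does maximal expression minimize f. Receptor is already non-limiting with ADH1. TDH3 depletes no better, can lower b, and raises f for some targets.

Separating these quantities requires tagged strains with ADH1-driven, TDH3-driven and no receptor. Measure them together at 0, 30, 60 and 120 minutes, subtract background, and divide by N. Time zero now gives b, and later points give bf. Higher bf with TDH3 is a real penalty. Equal bf with lower b is just added basal loss. Lower bf suggests limiting receptor only if f is lower too.

Build the working strain with one receptor copy under the shortened ADH1 promoter, and change to TDH3 only if it lowers bf at the measurement time while keeping b acceptable.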